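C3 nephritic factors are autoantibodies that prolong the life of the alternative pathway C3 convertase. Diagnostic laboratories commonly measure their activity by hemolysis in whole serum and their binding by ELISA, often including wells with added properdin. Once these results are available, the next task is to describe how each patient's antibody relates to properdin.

Subtypes are defined by stabilization. Dependent antibodies need properdin, independent antibodies act with or without it, and inhibited antibodies act only in its absence. The inhibited type is easily misreported, because it tests negative in whole serum yet often retains enough binding with added properdin to look independent by ELISA.

Mix patient and normal serum equally, form convertases on rabbit erythrocytes under C5 blockade, and develop lysis separately. Follow time courses with and without a properdin inhibitor. In each condition, wait until control lysis returns to background, then divide patient lysis by that of matching pooled normal serum. A ratio is positive when it exceeds that condition's healthy donor mean plus three standard deviations. Confirm the pattern by comparing the strength of purified immunoglobulin in normal and properdin-depleted serum.

A binding titration supplies supporting evidence. Test zero, 0.5–4 µg/mL and preferably higher properdin concentrations alongside functionally typed references. Independent antibodies also lose binding, but inhibited ones tend to lose it at lower concentrations. Evidence is limited, so this comparison needs local calibration.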